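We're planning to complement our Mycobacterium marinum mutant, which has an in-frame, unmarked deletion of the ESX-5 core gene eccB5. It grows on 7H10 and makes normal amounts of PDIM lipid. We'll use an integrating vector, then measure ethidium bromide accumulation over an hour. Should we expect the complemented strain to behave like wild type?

Disrupted expression of downstream genes is the usual worry, but your in-frame deletion makes that unlikely. What concerns me is that the mutant grows without a normally essential gene. Propagation under such pressure enriches cells that have sidestepped it. T cells with silent HIV reporters probably persist for a comparable reason, while those expressing viral genes are outgrown.

For ESX-5, the known way out is a leaky outer membrane, which returning the gene won't mend. Your complemented strain may therefore accumulate excess dye, and you could wrongly discard a good construct.

Normal PDIM doesn't exclude this, although nobody knows how often it happens. Run parent, mutant and complemented strain together in triplicate, with 200 µg ampicillin plus 25 µg clavulanic acid per disc. Judge complementation by PE_PGRS secretion. If secretion returns but both derivatives stay hypersensitive, read that as a secondary envelope defect.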